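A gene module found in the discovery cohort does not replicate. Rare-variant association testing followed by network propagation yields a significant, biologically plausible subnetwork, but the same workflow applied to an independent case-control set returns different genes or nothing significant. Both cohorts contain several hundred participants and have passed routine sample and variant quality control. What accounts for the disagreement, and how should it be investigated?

Low power is the likeliest explanation. With several hundred participants, a few carriers determine gene rankings, and propagation turns chance leaders into plausible modules. Network bias and cohort differences come next.

1. Test the fixed discovery module as one burden in the replication cohort, which is more powerful than rediscovering it. A wide confidence interval is inconclusive, whereas a narrow one around no effect argues against it.
2. Repeat discovery without the top gene's score, then with permuted phenotypes. Collapse suggests a single driver, while recurrence under permutation suggests hub or gene-size bias. In HotNet2, long input lists admit false members, so check whether the module survives scoring only genes at FDR < 0.5 (or the top 20 if fewer pass).
3. Compare ancestry, phenotype definitions and per-gene coverage, which routine quality control can miss, and harmonise any differences.

If uncertainty remains, meta-analyse the gene results and treat the module as unconfirmed until tested in a third cohort.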